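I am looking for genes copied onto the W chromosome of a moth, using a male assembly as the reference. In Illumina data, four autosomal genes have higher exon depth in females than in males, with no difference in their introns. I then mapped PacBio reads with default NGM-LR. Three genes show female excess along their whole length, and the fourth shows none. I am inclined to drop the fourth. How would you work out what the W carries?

A read adds to coverage only if the aligner can place it, and your two read types fail on different structures. Short reads drop out of divergent introns, making complete copies look intronless. Long reads from intronless copies can drop out under standard genomic settings.

Keep the fourth gene, because it may be a true retrocopy. Collect its female long reads along with clipped and unmapped reads, and align them with the splice-aware program GMAP. Look for directly joined exons that are absent in males. Leave your NGM-LR alignment in place, as GMAP may fail to map most ordinary genomic reads.

For the other three, compare variants between the sexes. Many more female-specific variants in introns than in exons, together with that continuous excess, indicate complete duplicates. Put these genes through GMAP too, in case both kinds of copy exist.

Finally, see whether each structure explains every alignment and turns up in another female. That matters because these mapping failures are documented only in some fishes. Report anything unsettled as exon amplification compatible with either structure.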